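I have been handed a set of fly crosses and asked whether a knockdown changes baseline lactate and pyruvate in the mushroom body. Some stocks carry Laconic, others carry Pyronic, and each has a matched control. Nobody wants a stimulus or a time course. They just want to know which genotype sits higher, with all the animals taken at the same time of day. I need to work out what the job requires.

My instinct is to build a perfusion chamber, since I would expect fixative to erase the signal. But these sensors retain relative resting differences through brief cold fixation, so I can collect everything together and image later.

I will dissect in PBS with short, equal delays, fix every brain for 35 minutes in ice-cold 4% paraformaldehyde, then rinse and mount identically. I will excite the donor near 458 nm, unmix the background, and take one YFP/CFP value per lobe per brain. A higher ratio means less metabolite.

What would convince me? Fresh brains bathed in 40 mM lactate before fixation must give a lower Laconic ratio than PBS controls, or a null result tells me nothing. A compartment with little of the targeted enzyme should stay unchanged. Ldh knockdown would be a useful reference, since it should raise Laconic and lower Pyronic ratios in γ lobes while sparing α lobes.

Support for this is narrow, so I will trust my controls and claim only the direction of any difference.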